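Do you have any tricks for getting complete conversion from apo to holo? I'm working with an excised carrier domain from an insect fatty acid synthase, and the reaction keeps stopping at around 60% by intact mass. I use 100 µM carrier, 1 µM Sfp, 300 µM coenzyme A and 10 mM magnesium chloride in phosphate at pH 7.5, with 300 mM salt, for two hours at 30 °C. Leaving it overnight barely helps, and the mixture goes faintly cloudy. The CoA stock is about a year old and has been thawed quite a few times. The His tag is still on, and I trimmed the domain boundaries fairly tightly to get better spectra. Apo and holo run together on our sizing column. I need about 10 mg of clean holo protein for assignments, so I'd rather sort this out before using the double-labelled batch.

I'd get rid of the phosphate first. The cloudiness is probably magnesium phosphate, which takes away the magnesium Sfp needs. Try 50 mM HEPES at pH 7.5, 100 mM salt, 10 mM magnesium chloride and 1 mM TCEP, with 50 to 100 µM carrier, 2 to 5 µM Sfp and 1 mM fresh CoA at 25 °C. That also covers the next suspect, oxidised or degraded CoA. Freeze the new stock in single-use aliquots.

To identify the cause, exchange a stalled reaction into the new buffer, split it and check by intact mass:

- If old CoA and fresh Sfp finish it, the buffer or dying enzyme was responsible. A gel of the original pellet will show whether protein is precipitating.
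- If it finishes only with fresh CoA and Sfp, discard the old stock.
- If neither works, some carrier is probably misfolded or trimmed too tightly. Use freshly sized monomer, then try restoring five to ten residues at each end. The His tag is rarely the obstacle.

As a fallback, separate apo from holo with a shallow anion exchange gradient, using the arm's extra negative charge, or coexpress with Sfp.

Rehearse with a milligram of unlabelled protein, then start with about 15 mg of labelled material to allow for losses. Keep reductant in the NMR sample, because holo protein readily dimerises through its arm.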